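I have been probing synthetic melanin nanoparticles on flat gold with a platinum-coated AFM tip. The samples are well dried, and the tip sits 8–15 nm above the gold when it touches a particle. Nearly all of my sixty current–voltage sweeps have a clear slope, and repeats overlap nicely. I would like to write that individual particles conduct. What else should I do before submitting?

The standard argument is that tunnelling dies out within two nanometres, so the melanin must carry the current. However, leakage can give insulators similar slopes up to about 20 nm, even with dry samples and repeatable curves. Results differ between laboratories, and some setups lose the current within a few nanometres, so measure your own limit.

1. Put vaterite and gold particles spanning your sample's heights on the same substrate type. Vacuum-dry everything overnight, and measure dry with identical tip type and settings.
2. Take about 100 sweeps on bare gold to establish your highest measurable conductance.
3. Locate particles in non-contact mode, lifting between points. Record h = z(contact) − z(substrate) for each sweep, never the diameter.
4. Fit G = dI/dV near zero bias and plot it against h for all three materials.
5. Most importantly, credit melanin only above the height where vaterite drops to noise while gold stays high.

If no points qualify, report current indistinguishable from tip–substrate leakage. Then try thicker, continuous melanin, whose conduction would support, but not prove, your claim.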